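A score fed by an irrelevant trait flatters those who have most of it. Dopamine scans show how. After resizing to a template, a small-headed person's target region is disproportionately large. Averaging a fixed number of its brightest voxels then captures only the core, so binding looks healthier than it is. Comparisons are fair only between like cases.

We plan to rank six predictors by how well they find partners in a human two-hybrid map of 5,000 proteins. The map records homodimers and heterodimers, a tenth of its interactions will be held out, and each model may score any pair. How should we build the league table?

The models can differ in how many easy cases they attempt, which raises a score without improving the skill sought.

| Scan | Benchmark |
|---|---|
| Binding score | Precision |
| Small head | Preference for self-pairs |
| Bright core | Densely positive diagonal |
| Disease overlooked | Poor partner finding overlooked |

Self-interactions are far commoner per candidate than other interactions, so a model can head the table on them alone. The scan needs a scaling formula, but here you can simply separate the cases:

- Count self-pairs in each top 200.
- Remove self-pairs and training pairs from candidates, and self-interactions from held-out positives.
- Take a new top 200 and rank by precision.
- Compare self-interaction prediction in a second table.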